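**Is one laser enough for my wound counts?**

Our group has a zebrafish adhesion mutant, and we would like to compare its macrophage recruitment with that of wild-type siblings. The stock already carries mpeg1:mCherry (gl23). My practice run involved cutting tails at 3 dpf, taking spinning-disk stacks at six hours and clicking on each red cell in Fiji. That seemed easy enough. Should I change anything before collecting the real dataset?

You will need a green channel and mpx:GFP (i114) bred into the stock. Some of the red cells you clicked were probably neutrophils. With this pair at your timepoint, expect something like a seventh of all labeled wound cells to show both colors. If your mutation hinders neutrophils, a red tally could suggest a macrophage defect that does not exist.

Image the whole tail thickness, using single-reporter siblings for thresholds and bleed-through checks. From the vascular loop's end to the cut, sort cells in individual planes into red-only (R), green-only (G) and those filled throughout with both colors (D). Separate stacked neighbors, and put red cells with swallowed green fragments in R.

**For each larva, report R as macrophages and G + D as neutrophils.** D/R tells you how much your original approach would overcount.

Calculate D/(R + G + D) for both genotypes, since overlap varies with lines and injuries and has had little independent checking. A brief movie offers a useful check: D cells should be rounder and travel faster and straighter than R cells.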